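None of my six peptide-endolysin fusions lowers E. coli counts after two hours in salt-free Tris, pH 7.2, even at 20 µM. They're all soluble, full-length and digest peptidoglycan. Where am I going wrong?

You may just be testing too narrowly. A fusion can look inactive in salt-free Tris near neutral pH, yet kill in another buffer, at slightly higher pH or given longer. Digesting peptidoglycan shows that the enzyme works, but says nothing about whether the peptide gets it across the outer membrane. At 20 µM I wouldn't raise the dose, and with all six failing I'd check the shared assay before recloning.

Start with the cells and buffer. Stationary or dense cultures are much harder to kill, and leftover magnesium and calcium stabilize the outer membrane. Harvest at an OD600 of about 0.5, wash twice and use about a million cells per mL. Check how much salt comes in with the protein, since a stock in 300 mM NaCl making up a fifth of the reaction contributes 60 mM. Desalt into 5 mM HEPES, pH 7.4.

Then test the fusions and unfused enzyme in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, since the best combination is hard to predict. Set the pH at assay temperature, as it falls when Tris warms. Include the 5 mM HEPES with and without 0.5 mM EDTA, and sample at two, six and 24 hours. Give each condition a control without enzyme, disregarding conditions where it also dies, and include a known active fusion if you can get one.

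Killing in only some buffers means conditional activity, so confirm it in three cultures and test your intended application separately. Late killing suggests slow entry. If they kill only with EDTA, and no better than the parent, the peptides are contributing little.

In that case, look at the design they share. A tag in front of an N-terminal peptide can mask it, so remove or move the tag. Next, try the peptide at the other end, a longer flexible linker, or a strongly amphipathic peptide such as SMAP-29 or cecropin A, since positive charge alone often isn't enough. If your target is a smooth or clinical strain, try K-12 too, as its lack of O-antigen can make it more susceptible.

If even EDTA doesn't help, test chloroform-treated cells of your own strain in the assay buffer. Poor clearing would send me to a pH screen from 5 to 9, and then to another endolysin.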